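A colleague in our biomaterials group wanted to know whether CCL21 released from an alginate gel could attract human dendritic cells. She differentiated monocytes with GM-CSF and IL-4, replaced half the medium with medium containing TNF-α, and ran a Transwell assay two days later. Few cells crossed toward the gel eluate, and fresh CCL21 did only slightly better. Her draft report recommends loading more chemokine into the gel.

That recommendation blames the gel when the cells may be poor responders. A half change leaves ample IL-4, and just 1 ng/mL lowers the CCL21 receptor, CCR7, during TNF-α maturation. She should start again with immature cells, including floating ones, and wash them three times in generous volumes of plain RPMI. Maturation should follow for 48 hours in IL-4-free RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Because this effect is not widely established, she should keep an IL-4-treated portion for comparison when retesting the eluate.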